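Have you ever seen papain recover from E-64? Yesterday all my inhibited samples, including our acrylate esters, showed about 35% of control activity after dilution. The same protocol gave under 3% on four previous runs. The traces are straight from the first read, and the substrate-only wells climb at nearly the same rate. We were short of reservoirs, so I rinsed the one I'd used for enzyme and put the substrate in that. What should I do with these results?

This is almost certainly papain carried into your substrate from the rinsed reservoir. E-64 inhibition is irreversible, and the climbing substrate-only wells show that the signal doesn't depend on your samples. Mark the run invalid and repeat it, since blank subtraction could hide modest real recovery from the acrylates.

1. Discard that substrate solution and make more, using a new reservoir or a clean tube.
2. Beforehand, read any leftover substrate with and without 10 µM E-64, alongside fresh substrate. A slope that E-64 abolishes confirms contamination.
3. Repeat with vehicle, E-64 and substrate-only controls, expecting under 3% again.

If fresh substrate also climbs, replace the buffer and substrate stock. When reservoirs are short, dispense substrate from strip tubes.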